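How much can disappear before an assay notices? I've been reading about Pex7, a reusable carrier that brings proteins into yeast peroxisomes. Cells have so much to spare that a transport mutant can deliver cargo normally, revealing its defect only when the carrier is made scarce.

The receptor US28 is similar. Cut its amount tenfold and about half its signal remains, probably because a little receptor nearly saturates the downstream machinery. In both, output is a poor gauge of the capacity behind it.

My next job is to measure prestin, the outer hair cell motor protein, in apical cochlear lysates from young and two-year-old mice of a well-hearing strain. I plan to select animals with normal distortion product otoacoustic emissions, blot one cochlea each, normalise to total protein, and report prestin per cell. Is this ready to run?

Not yet. The hair cells correspond to the carrier or receptor, and emissions to delivery or signal. Whether spare capacity is the explanation in the ear is unsettled, but I could easily mistake fewer cells for less prestin in each.

Aged mice that hear well can retain their emissions despite losing roughly half to three quarters of the local outer hair cells, and the apex can go first. I'll fix each animal's other cochlea, label it with phalloidin and for myosin VI, and count the region that I'm blotting. I'll interpret prestin against those counts, or else report it only per total protein.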